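Does full recovery of a function mean full recovery of the protein behind it? When the deleted genes esxB and esxA are restored to *Mycobacterium marinum*, the bacteria can multiply normally in amoebae without detectable EsxA protein, probably because very little is needed. Any outcome so easily satisfied can conceal a large shortfall.

**Exercise**

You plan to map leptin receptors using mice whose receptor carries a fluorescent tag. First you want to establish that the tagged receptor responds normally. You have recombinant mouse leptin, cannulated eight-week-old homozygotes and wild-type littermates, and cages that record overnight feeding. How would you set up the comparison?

**Solution**

A molecule is again being judged by a whole-organism outcome, which may top out long before molecular activity does. Feeding suppression corresponds to bacterial growth, and receptor signalling to EsxA supply. Plentiful leptin could therefore make a damaging tag seem harmless. Measuring protein would not settle this case, because an abundant receptor can still be insensitive.

This is only a possibility for leptin, but it happens with humanized MC4R: about 40 pmol of intracerebroventricular α-MSH reveals a deficit that 200 pmol hides.

Find leptin's own range by testing littermates in three- to fivefold steps. Challenge both genotypes with vehicle, the smallest consistently effective dose and fivefold more leptin. Test the genotype-by-dose interaction. Lost sensitivity should produce a gap that narrows at the higher dose.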